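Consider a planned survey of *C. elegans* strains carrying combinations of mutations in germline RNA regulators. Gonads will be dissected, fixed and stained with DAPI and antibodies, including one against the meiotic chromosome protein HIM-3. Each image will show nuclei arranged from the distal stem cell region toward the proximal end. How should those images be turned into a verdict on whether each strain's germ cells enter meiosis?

The scoring rule follows from what produces each signal.

1. Germ cells move away from the distal tip as they develop, so position stands in for time. Entry should therefore appear as a boundary followed by a zone of changed nuclei. Isolated positive nuclei do not make such a zone.

2. Several things change near that boundary in wild type. Nucleoplasmic REC-8 falls, chromatin gathers into crescents, SUN-1 becomes phosphorylated and HIM-3 appears on chromosome axes. REC-8 need only decline for the change to count.

3. Inferring a block from absent HIM-3 assumes that every germ line entering meiosis stains for it. That assumption fails in *gld-1(q485) gls-1(ef8)*, where essentially all germ lines enter with no detectable HIM-3, for unknown reasons. A blank HIM-3 channel is thus compatible with either entry or a block.

4. The remaining signals separate those outcomes. Score entry in that strain when a zone of phosphorylated SUN-1 (pSUN-1) accompanies crescents and falling nucleoplasmic REC-8. Use anti-pSUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20, and include pSUN-1 for other strains carrying both mutations.

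5. A block means that the transition never occurs. It therefore requires nucleoplasmic REC-8 throughout the gonad, with no meiotic morphology and no meiotic marker staining.

6. Any antibody signal also depends on a working stain. Process each unfamiliar genotype beside wild type with REC-8, HIM-3 and DAPI. Agreement among all three lets you keep the panel, whereas a blank wild type means that the staining needs fixing.

7. If the mutant alone lacks HIM-3 despite crescents and reduced REC-8, verify penetration with anti-GLH-2 at 1:200 and then stain pSUN-1. A positive zone resolves the conflict in favor of entry. Otherwise, leave the verdict open and try another marker.

When these extra stains are unavailable, base the verdict on REC-8 and nuclear shape, and state that those were the markers used.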